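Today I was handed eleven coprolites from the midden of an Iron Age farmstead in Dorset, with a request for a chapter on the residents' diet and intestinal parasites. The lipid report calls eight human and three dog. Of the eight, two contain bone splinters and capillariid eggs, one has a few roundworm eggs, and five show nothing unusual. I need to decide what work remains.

My chapter depends on those eight being human, and I have only lipids to say so. Dogs evidently used this midden, and a tidy human profile can coexist with abundant dog DNA. That rests on few specimens and doesn't prove lipids wrong, but I could be blaming residents for a scavenger's offal habit.

I'm tempted to sequence just the two bony pieces. They can go first, but looking ordinary clears nothing, so I'll run all eleven, plus blanks and midden soil.

I'll extract 0.25 g of each interior and aim for 2–4 million shotgun reads. After discarding duplicates and anything under 24 bases, I'll assign reads by lowest common ancestor against a broad database including livestock. I want both host counts and dog/(dog + human), judged against controls and securely attributed pieces because there's no tested cutoff. I'll check fragment lengths and terminal C-to-T damage, and ask whether dogs were butchered here.

Anything mostly dog leaves my human tally as possibly canine. DNA failures stay "producer unconfirmed". The roundworm identification stands even without matching reads, since sequencing easily misses sparse eggs.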